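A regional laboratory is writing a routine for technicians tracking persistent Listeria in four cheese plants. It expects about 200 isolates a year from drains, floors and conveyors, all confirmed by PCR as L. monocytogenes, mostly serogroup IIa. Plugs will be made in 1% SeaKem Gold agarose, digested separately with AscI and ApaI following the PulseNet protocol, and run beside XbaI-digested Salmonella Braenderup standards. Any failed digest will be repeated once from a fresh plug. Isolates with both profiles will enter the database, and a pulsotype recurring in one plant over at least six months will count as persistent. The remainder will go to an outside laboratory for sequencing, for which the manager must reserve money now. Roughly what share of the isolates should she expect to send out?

The share sent out is the share still lacking one or both profiles after a repeat, so I need to separate failures that a fresh plug will cure from failures that belong to the strain. Poor lysis, a wrong cell density, insufficient washing and tired enzyme are the first kind. If I assume that 5 to 10% of isolates fail initially for such reasons, and that repeats fail independently at the same rate, only 0.25 to 1% are left. A bad reagent batch would make failures cluster, but that calls for replacing the reagent, and the Braenderup lanes would help locate any fault in the run.

Could a sizeable group be inherently untypeable? Methylation that protects restriction sites would survive any repeat, and requiring both profiles means that blocking one enzyme is enough. Listeria does carry restriction and modification systems, but the familiar ones do not generally cover the AscI or ApaI sites. These enzymes are the standard pair because they cut this species reliably, and serogroup IIa is well within their ordinary range. DNA degradation during electrophoresis is another failure that repeats, but it is mainly a problem of organisms such as Clostridioides difficile and some enteric bacteria. It is not characteristic of L. monocytogenes.

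Drains and floors also yield other Listeria species and unrelated flora, but PCR confirmation removes that concern. Persistence itself matters a little more, because 200 isolates may represent relatively few clones, and one awkward resident strain could be collected many times. That widens the uncertainty in a given year, although nothing here suggests that such a strain is present. Finally, ApaI patterns can be crowded and unrelated IIa isolates can share a pulsotype. That affects how firmly persistence can be inferred, but those isolates still have two profiles and enter the database, as do pulsotypes that never recur.

I would tell her to expect about 1%, or roughly two isolates a year, and quite possibly none. I am fairly confident that the share will stay below 5% once the technicians are practised, so reserving money for ten isolates should be ample.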